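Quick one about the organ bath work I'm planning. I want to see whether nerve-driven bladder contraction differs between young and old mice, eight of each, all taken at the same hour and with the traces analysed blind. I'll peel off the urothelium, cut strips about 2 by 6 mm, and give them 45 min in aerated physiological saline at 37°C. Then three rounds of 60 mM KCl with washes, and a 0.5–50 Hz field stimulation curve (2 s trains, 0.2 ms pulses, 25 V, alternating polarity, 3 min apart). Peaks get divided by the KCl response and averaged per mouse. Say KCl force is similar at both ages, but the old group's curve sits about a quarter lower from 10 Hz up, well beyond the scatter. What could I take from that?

My first question is whether the field stimulation really acts through nerves, since it can also excite muscle directly. Detrusor cells charge slowly and generally need much longer pulses than axons do, so at 0.2 ms I'd expect only a small direct component. To explain the gap, it would have to supply a quarter of the young response and vanish with age, which is unlikely. Tetrodotoxin at the end of a run would confirm that for your electrodes.

Next I wonder about the denominator. KCl depolarises nerve terminals as well as muscle, so released transmitter could contribute to the reference response. But most of that force comes from direct depolarisation and calcium entry, and since it is similar at both ages, dividing by it hasn't created the difference. The raw nerve-evoked force must be lower too.

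Then I ask how far I can locate the deficit. KCl largely bypasses receptors, so fewer nerve terminals, less transmitter release and a weaker muscle response to transmitter could all give this pattern. Acetylcholine contributes more at higher frequencies, which makes the cholinergic pathway tempting. However, ATP still contributes substantially in mouse bladder with 2 s trains, and a proportional loss is harder to see in the small, low-frequency responses.

I'd take the result as good evidence that nerve-evoked detrusor contraction is about a quarter weaker in the old mice at 10–50 Hz, with depolarisation-evoked force preserved. That points to neuromuscular transmission or receptor coupling rather than general muscle weakness. To locate it, I'd add a carbachol curve and an α,β-methylene ATP challenge, where preserved responses would implicate the nerves, and repeat the stimulation with atropine to see which component has fallen.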